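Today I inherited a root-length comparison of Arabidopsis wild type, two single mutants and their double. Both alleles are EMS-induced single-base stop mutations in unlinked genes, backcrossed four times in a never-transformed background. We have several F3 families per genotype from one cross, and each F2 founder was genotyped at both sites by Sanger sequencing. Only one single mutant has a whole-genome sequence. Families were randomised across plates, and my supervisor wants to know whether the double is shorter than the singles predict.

Do I need genome sequences for the other lines first? That matters when relatives share a T-DNA insertion. Integration can leave large rearrangements beside the insert, and a stock that is homozygous by PCR can contain several versions, with different descendants fixing different ones. A clean sequence from one line then cannot vouch for the rest.

These alleles are single-base changes, and the plants were never transformed. There is no integration site here, and the Sanger traces read the mutations themselves in every founder. I have no reason to order long reads, so I will do the ordinary analysis.

First, I will match each family to its founder's traces and confirm homozygosity at both sites.

Second, I will check that roots were measured at the same age and apply one rule for excluding failed germination to all genotypes.

Third, I will take logarithms of the lengths, since my expectation without interaction is that proportional effects multiply. On the original scale, the predicted double is the product of the two singles divided by wild type.

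Fourth, I will fit log length against each mutation and their interaction, with family and plate as random effects. Seedlings from one family share a founder, so they are not independent replicates of a genotype.

Fifth, I will inspect the residuals and plot the family means. Backcrossing removes most unlinked EMS changes, and agreement among families guards against those remaining. Tightly linked changes can persist, so assigning a phenotype to a particular gene rests, as always, on complementation or another allele.

Finally, I will exponentiate the interaction estimate and its confidence limits to get the ratio of observed to predicted length. If the whole interval lies below 1, I will report that the double is shorter than expected. The data already in hand are enough to start this afternoon.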